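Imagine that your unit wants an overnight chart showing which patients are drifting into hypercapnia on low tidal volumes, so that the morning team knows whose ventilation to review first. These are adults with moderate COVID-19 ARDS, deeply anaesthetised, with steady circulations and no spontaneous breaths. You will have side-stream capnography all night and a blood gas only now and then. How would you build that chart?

Build it from the exhalation that follows a 10-second inspiratory hold. The number ordinarily on your screen is diluted by dead space and runs about 11 mm Hg below arterial PCO2 in these patients. Someone at 52 could show you a comforting 41. And you can't just add 11, because the gap differs between people and gets very erratic once arterial PCO2 passes 50.

So here is what you do. Make sure the patient is passive and the circulation will stand a short apnoea. Turn the rate to 10 and the inspiratory-to-expiratory ratio to 1:2, giving four seconds to breathe out. Hold at the end of inspiration for ten seconds. Let go, read the end of the very first exhalation, and put your original settings back.

That takes away all of the average underestimate. You land 1–2 mm Hg above the pre-hold arterial value, and the standard deviation halves to about 3. Flag anything over roughly 48. You should get few false alarms, but you may miss a fifth to a third of hypercapnic patients, and even those rough figures are probably flattering.

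Is the manoeuvre sure to work? No. It works on average in patients like these, but one reading can be 8 mm Hg off either way. Nor does it show that you have cleared the dead space. Accumulating CO2 might be masking the dilution, and then a change in cardiac output could upset the match.

Check it when several patients need blood gases anyway. Draw the blood, note the ordinary reading, then the reading after a 4-second expiration alone, then the post-hold reading. If long expiration alone agrees, drop the hold. If neither agrees, stay with blood.

If only the full manoeuvre agrees, chart that value. And draw a gas whenever the ARDS turns severe, the circulation falters, or 8 mm Hg would change your treatment.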